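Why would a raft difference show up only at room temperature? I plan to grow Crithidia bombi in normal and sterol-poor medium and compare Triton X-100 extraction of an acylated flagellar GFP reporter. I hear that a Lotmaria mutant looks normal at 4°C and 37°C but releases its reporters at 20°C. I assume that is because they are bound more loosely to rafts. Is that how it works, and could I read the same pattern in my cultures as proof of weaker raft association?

You have the effect right. In Lotmaria passim, acylated reporters of both the flagellum and the cell body pellet at 4°C and dissolve at 37°C, with or without the LpBBS2 mutation. At 20°C, wild type keeps most of each reporter in the pellet, whereas the mutant releases it. The cold and warm extractions cannot tell you where between them a protein dissolves, which is how they miss this.

Looser raft association is the best bet for the cause, but the blot doesn't prove it. The mutant cells are also smaller, so an equal number of them might dissolve more readily just by presenting less membrane to the detergent. Check whether your medium changes cell size, as you could face the same ambiguity.

I wouldn't assume that sterol-starved Crithidia will copy that mutant, but your comparison needs to be able to detect it if they do:

1. Grow cells in both media in parallel, including a cytosolic GFP line in each.
2. Wash and count them. Resuspend at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS brought beforehand to 4°C, 20°C or 37°C, and keep them there for 10 minutes.
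3. Centrifuge for 5 minutes at 1,000 × g. Take off the supernatant and bring the pellet back to the same volume.
4. Clear the supernatant for 10 minutes at 17,000 × g, still at the extraction temperature.
5. Blot equal volumes of each fraction. Cytosolic GFP should be soluble at all three temperatures if lysis worked.
6. Look at the 20°C lanes. If the reporter has dissolved in both media, try a lower temperature. If it hasn't started to in either, try a higher one.
7. Stick with the temperature you choose, and compare pellet-to-soluble ratios over biological replicates.

Run all three temperatures, and if the middle ratio shifts consistently, report that sterol-poor medium alters the reporter's detergent resistance.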